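A rat that presses the nicotine lever no more than the dummy lever is easily written off as a non-learner. Yet some such rats take plenty of drug, and come to favour the right lever later, when each dose costs more presses. Possibly cheap doses give them no reason to choose.

My other reading concerned enzymes that burst bacteria. A weakened variant can leave a suspension cloudy for an hour and then clear it, so a run sized for the normal enzyme calls it dead. The mechanisms differ, but both verdicts are passed before the slower performer has had its chance.

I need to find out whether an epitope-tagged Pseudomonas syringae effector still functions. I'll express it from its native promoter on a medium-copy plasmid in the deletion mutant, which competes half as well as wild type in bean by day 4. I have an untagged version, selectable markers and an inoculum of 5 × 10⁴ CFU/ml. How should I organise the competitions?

This is another pass-or-fail test with a tempting early cutoff, which would lump the late with the incapable. Day 4 would be my short enzyme run, and the complemented strain my undecided rat. I could end up blaming a harmless tag. Unlike the rats, though, the bacteria need no harder task, only longer in the leaf.

Even with a native promoter, plasmid rescue can trail the defect badly: nothing at day 4, partial or nothing at day 7, apparently full at day 14. The evidence is limited and the cause untested.

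I'll compete the mutant and both complemented strains separately against wild type at 1:1, harvesting on all three days, with three replicates in each of three experiments. Day 14 is my primary endpoint. I'll suspect the tag only if the untagged version rescues then and the tagged one doesn't.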